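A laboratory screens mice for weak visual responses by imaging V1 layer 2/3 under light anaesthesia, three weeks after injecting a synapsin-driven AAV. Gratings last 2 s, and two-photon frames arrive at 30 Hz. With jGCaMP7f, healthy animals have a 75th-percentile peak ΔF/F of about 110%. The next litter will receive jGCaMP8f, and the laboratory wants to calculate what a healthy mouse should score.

Approximate fluorescence as summed spike transients: ΔF/F(t) ≈ Σ a·exp(−(t − tᵢ)/τ), over past spike times tᵢ. Sustained firing at rate r builds towards a·r·τ, so shorter decay τ can outweigh greater single-spike amplitude a. Sampling every 33 ms also misses brief crests. Thus a alone cannot predict recorded peaks, and with nonlinearity omitted, neither can this model.

Instead, use new benchmark = old benchmark × ratio measured at matching stimulus and frame rate. Here, relative to jGCaMP7f, that is roughly 0.4 for jGCaMP8f, 0.85 for jGCaMP8m and 1.9 for jGCaMP8s. Expect about 45%, and confirm it in healthy mice.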